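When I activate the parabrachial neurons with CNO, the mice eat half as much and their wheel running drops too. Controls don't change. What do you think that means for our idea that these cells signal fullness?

It weakens the fullness interpretation, because nausea, malaise or fear would reduce both eating and running, and parabrachial neurons, particularly CGRP cells, can drive all three. Strong activation might also cause a torpor-like slowdown, so check body temperature before and two hours after CNO, and energy expenditure if you can. Sated mice also rest, though, so your idea is still possible.

I'd test conditioned taste avoidance next. Follow novel saccharin with CNO twice, then offer saccharin versus water, using lithium chloride as a positive control. Also film some meals. Fullness should bring a normal start, an earlier finish, then grooming and rest, whereas freezing suggests fear and lying flat suggests malaise.

Try lower doses too, in roughly threefold steps down to 0.03 mg/kg. If intake falls without avoidance, cooling or reduced running, fullness becomes much more convincing. Even if the effects never separate, larger meals when you silence the cells would support a normal role in ending meals.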